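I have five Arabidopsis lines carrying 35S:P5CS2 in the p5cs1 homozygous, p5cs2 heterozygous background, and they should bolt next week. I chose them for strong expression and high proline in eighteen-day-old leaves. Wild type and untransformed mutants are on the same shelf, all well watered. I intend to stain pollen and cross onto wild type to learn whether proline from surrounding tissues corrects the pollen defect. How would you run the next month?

Water half of each genotype with 100 mM NaCl (5.84 g per liter) twice weekly, from first flowering to the end. Even strong lines can go silent at flowering, so plain water risks a false negative, and dropping silenced lines might eliminate all five. Salt can restore floral proline, though the evidence comes from one group. Assay at least three inflorescence samples per group. Because salt also induces native P5CS1, require salted transgenics to clearly exceed salted mutants and approach unsalted wild type. Score flowers formed during treatment, lowering the dose if wild-type pollen suffers.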